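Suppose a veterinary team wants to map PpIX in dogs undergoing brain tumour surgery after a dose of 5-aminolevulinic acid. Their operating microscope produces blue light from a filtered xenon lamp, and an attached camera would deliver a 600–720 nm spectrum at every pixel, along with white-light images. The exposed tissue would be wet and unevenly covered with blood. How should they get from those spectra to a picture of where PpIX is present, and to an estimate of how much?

Begin with the light that reaches one pixel. PpIX contributes a known spectral shape with unknown amplitude a, and its photoproducts contribute shapes Pₖ with amplitudes cₖ. Everything else is background.

If that background were only autofluorescence, it would fall with wavelength. On the Zeiss Pentero with Blue 400, however, it can rise, probably because white light leaks through the excitation filters. A model that can only fall would then fit badly and probably understate weak PpIX. Allowing both directions costs little, so do the same on this microscope. Adding the contributions gives

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60,

with b₁ free to be positive or negative.

This expression is linear in its coefficients. Put the reference spectra, a column of ones and (λ − 660)/60 into a matrix A, and solve each pixel by least squares. Fitting the shape helps reject reflections that a 620–650 nm sum would count as signal.

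Next, blood absorbs light and weakens the signal from a given concentration. In Pentero phantoms, the detection limit is roughly thirty times higher at 10% blood than at 1%, so one concentration threshold cannot serve a whole field. Each pixel must supply its own test.

With n wavelengths and p coefficients, the residual variance s² is the sum of squared residuals divided by n − p. The coefficient covariance is s²(AᵀA)⁻¹. Multiply the square root of its PpIX diagonal entry by the two-sided 99.99% t value to obtain the half-width h. Set opacity to 1 − h/a when a exceeds h, and to zero otherwise. Expect about half the PpIX-containing pixels near the detection limit to stay clear.

Finally, concentration requires an attenuation correction. Divide a by Rx·Rm^−0.7, limiting that factor to 0.2–10, where Rx and Rm are white-light reflectances at 465–485 and 625–645 nm. Calibrate the correction and scale with known phantoms on this microscope. Use the corrected value to say how much PpIX there is, and use a > h to decide where it is detected.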